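Two days of annealing at 68 °C can leave a subtractive cDNA library with nothing to amplify. This method enriches sequences that distinguish two samples, and a longer first annealing improves the enrichment. It also uses up the single strands needed for the second annealing, which stalls unless they are effectively concentrated.

Adult lung organoids pose a similar difficulty. Withdrawing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells, but for unknown reasons the organoids can become hard to separate into living cells. In each, an early stage is perfected at the expense of the final product.

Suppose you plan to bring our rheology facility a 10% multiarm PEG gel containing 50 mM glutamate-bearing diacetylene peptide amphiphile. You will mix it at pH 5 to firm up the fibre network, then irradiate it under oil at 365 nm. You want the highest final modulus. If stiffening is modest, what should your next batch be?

This recipe also favours an intermediate stage, which can improve while the next one suffers. Firmness before irradiation corresponds to enrichment or marker strength, and polymer to the library or the living cells. A still firmer batch could therefore finish softer. No additive is known to rescue it as one can the annealing, so we advise easing off.

Suppressing the peptide's charge can hinder polymerization, probably by packing the diacetylenes in a less reactive geometry. The one glutamate-bearing amphiphile for which this is established does best at pH 7, where on its own it pipettes easily, and its composites are only about half as stiff at pH 5. Compare spectra of irradiated 5 mM samples at pH 5, 7 and 9, expecting to use 7. Adjust every component to the pH giving most polymer, add the cross-linker last, and book modulus readings before and after irradiation.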